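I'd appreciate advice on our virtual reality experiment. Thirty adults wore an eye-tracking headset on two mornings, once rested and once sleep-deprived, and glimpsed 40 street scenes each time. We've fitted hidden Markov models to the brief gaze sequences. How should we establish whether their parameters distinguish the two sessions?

Preselect at least ten seeds and redo everything, including fitting, under each. Random starting values can determine significance despite averaging across scenes, and permuting your existing fits cannot detect this.

Keep state number and order consistent and features few. Hold out both of a person's sessions together, learning all preprocessing from the remaining people. Per seed, repeat cross-validation about 2,000 times with session labels randomly swapped within participants. Those scores should average near 50%; investigate leakage if they're much higher.

Present every seed's accuracy, shuffled baseline and p-value. If verdicts differ, describe the effect as fragile.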